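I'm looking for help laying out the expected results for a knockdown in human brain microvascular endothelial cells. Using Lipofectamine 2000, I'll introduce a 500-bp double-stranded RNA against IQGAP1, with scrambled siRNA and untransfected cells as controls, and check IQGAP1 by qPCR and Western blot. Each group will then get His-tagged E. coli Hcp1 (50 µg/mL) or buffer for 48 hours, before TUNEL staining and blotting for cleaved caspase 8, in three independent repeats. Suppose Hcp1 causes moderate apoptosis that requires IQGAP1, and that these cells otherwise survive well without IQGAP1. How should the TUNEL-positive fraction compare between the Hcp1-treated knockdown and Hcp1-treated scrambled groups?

If Hcp1 needs IQGAP1 to cause apoptosis, the obvious prediction is fewer TUNEL-positive cells after knockdown than in the scrambled group.

Sequence-specific silencing of unintended genes could blur that comparison, but the much larger problem is the length of your RNA. In differentiated human cells, double-stranded RNA longer than roughly 30 bp is treated as a sign of viral infection. A 500-bp duplex delivered by lipid will engage PKR, OAS/RNase L and sensors such as TLR3 and RIG-I/MDA5. Endothelial cells respond with interferon production, translational shutdown, RNA degradation and apoptosis, including caspase 8 cleavage. Your short scrambled siRNA will provoke little of this, so the groups do not share the effect. Even a fall in IQGAP1 on qPCR or Western blot could reflect general shutdown.

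The predicted protection is therefore unlikely to appear. **Expect the Hcp1-treated knockdown group to have a TUNEL-positive fraction similar to or, more likely, higher than the scrambled group.** The giveaway will be increased death in buffer-treated cells that received the long RNA. This outcome would say nothing against a role for IQGAP1.

Replace the long duplex with two independent siRNAs of about 21 nucleotides, matched in dose to the scrambled control. With those, Hcp1-induced TUNEL staining and caspase 8 cleavage should fall towards buffer levels.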